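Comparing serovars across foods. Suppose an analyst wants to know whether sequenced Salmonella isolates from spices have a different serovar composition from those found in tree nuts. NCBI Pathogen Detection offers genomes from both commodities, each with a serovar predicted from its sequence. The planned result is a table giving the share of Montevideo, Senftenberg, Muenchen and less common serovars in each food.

A stored prediction should be reproduced before it is counted. Using the same program does not guarantee the same answer: NCBI's calls are made with SeqSero2, yet local SeqSero2 typing of assemblies gives another name to approximately one stored Muenchen genome in twenty. Most become Valdosta, so a modest change in one row can be a large change in a rarer one. How far this extends to other serovars is undetermined.

The analyst therefore retypes all genomes from both reads and assemblies, retaining labels that both runs confirm. Likely mixtures, recognised by multiple bettercallsal calls and SISTR quality warnings, are removed. A conflict between the two inputs calls for inspection of the antigen genes. A consistent new name calls for an antigen gene tree, together with core genome MLST and pangenome clustering, using references for both candidates.

When local calls and all these analyses agree, relabelling is a reasonable first choice, although its dependability has yet to be measured. Groups whose new name has only genome similarity behind it belong in a separate row marked unresolved.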